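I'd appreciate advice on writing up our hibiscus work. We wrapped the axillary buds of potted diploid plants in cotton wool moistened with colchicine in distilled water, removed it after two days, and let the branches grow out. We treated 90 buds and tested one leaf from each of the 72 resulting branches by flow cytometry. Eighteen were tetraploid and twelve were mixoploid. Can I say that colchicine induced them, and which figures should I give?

Yes, you can. Attribution becomes doubtful when a low yield comes from explants agitated in solvent-containing medium, because those conditions can cause some doubling without the drug. Your buds stayed on the plant and received a solution in plain water, so the standard interpretation holds.

Give tetraploid yield as 18/90, or 20% of treated buds, and 18/72, or 25% of branches recovered, each with a confidence interval. List the twelve mixoploids separately, and note that 20% of buds failed to grow. Then root cuttings from the tetraploid branches and recheck their new growth for stability.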